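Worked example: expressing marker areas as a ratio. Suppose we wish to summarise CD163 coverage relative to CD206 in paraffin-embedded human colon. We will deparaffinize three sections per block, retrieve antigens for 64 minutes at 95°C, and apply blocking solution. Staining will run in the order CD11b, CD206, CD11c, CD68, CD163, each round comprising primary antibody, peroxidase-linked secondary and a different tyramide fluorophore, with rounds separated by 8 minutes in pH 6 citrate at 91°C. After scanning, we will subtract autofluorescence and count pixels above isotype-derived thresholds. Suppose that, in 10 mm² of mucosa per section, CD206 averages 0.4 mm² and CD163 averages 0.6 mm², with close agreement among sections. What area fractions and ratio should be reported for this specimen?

It helps to follow a CD163 molecule through your run. Its cell was fixed long ago, so it cannot be shed or upregulated during the waits. It is uncovered by retrieval, then sits through four rounds of staining and heating before its own antibody arrives. Heat or nearby tyramide could reduce its accessibility, but those brief treatments add only 32 minutes to a 64-minute retrieval, and CD163 is generally robust in paraffin sections. Modest dimming would mostly remove borderline pixels, and any loss would mean that the true CD163 excess is larger. CD206 is read earlier, and its covalently bound dye should stay put through the later washes.

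Meanwhile, a CD68 antibody from the preceding round might survive the citrate and be detected as CD163 if the final secondary recognises it. Isotype thresholds would not reveal that. To bring your ratio down to one, however, carryover would have to create 0.2 mm², a third of the CD163 area, in otherwise negative pixels. Most resident colonic macrophages already carry CD163, so much of any carryover would fall on positive cells, and nothing you describe points to an error that large. A section with the CD163 primary omitted would check this when you validate the panel.

You should report CD206 coverage as 0.4/10, or 4%, and CD163 coverage as 0.6/10, or 6%, giving a CD163:CD206 area ratio of 1.5. Describe these as thresholded mucosal areas averaged over three sections of one specimen, since they do not measure cell numbers or coexpression.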